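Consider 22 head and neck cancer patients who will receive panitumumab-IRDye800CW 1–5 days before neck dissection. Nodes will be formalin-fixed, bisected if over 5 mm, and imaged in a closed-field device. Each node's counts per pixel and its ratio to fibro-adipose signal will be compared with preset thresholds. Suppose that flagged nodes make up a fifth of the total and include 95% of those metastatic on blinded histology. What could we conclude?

We could conclude that, in this series, fluorescence works well for deciding which nodes the pathologist should examine first. Looking at a fifth of the nodes would find 95% of the metastatic ones, whereas a randomly chosen fifth would find about 20%. That is nearly a fivefold enrichment.

The result makes biological sense, since panitumumab binds EGFR, which most head and neck squamous cancers express abundantly. Closed-field imaging excludes room light and keeps the geometry constant, while bisecting larger nodes reduces the tissue that the signal must cross. The comparison is also fair. The thresholds were set beforehand, so they were not tuned to these results, and histology was read blind, so brightness could not sway the diagnosis.

For illustration, take 1,000 nodes, of which 100 are metastatic. The 200 flagged nodes would include 95 metastatic and 105 benign ones, and the 800 unflagged nodes would include only five metastatic ones. A flagged node would then have roughly even odds of containing tumour, while more than 99% of unflagged nodes would be clear. The benign flags cost little, because histology still makes the diagnosis.

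With 22 patients, the 95% figure is an estimate, and the occasional missed node could matter for an individual's staging. The supported use is therefore to prioritise nodes, concentrating the closest examination on the small group that holds nearly all the disease.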